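Does destroying something always destroy its signal? Consider a bead assay that detects cell-derived vesicles through a pair of membrane proteins. Disrupting the vesicles with Tween-20 can increase the reading, probably because scraps of membrane still display the pair. What matters is whether the minimum needed for detection remains.

**Exercise**

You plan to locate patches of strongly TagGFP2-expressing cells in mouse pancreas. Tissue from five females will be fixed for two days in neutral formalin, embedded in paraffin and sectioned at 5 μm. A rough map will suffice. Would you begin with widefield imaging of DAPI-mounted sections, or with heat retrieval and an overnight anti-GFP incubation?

**Solution**

Embedding takes the place of detergent, and the minimum needed is enough working reporter to outshine the tissue. Unlike the vesicle reading, this signal should fall, so background matters. Even so, the patches might show, and starting with retrieval could erase an answer available within about an hour.

Begin with imaging. Abundant TagGFP2 can stay fluorescent in lung processed this way. Pancreas is an extrapolation, and labs get conflicting results with other reporters and tissues, so pilot a sample known to express it. Clear the wax with xylene, rehydrate through graded ethanol to water, and mount in aqueous antifade with DAPI. Accept only cell-shaped signal clearly above reporter-negative pancreas at equal exposure. Immunostain the next section, which should show the same patches. If it shows many more, or the direct image is blank, use antibodies for the series.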